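A hasty reader, seeing flies shift their activity between day and night when their clock cells overproduce an enzyme, would give that enzyme a role in daily behaviour. Yet unrelated proteins can cause the same shift, possibly by burdening the cells. The parental flies used as controls make no extra protein, so they cannot expose this.

In general, comparing something with nothing cannot separate what is special about it from what anything of its kind would do.

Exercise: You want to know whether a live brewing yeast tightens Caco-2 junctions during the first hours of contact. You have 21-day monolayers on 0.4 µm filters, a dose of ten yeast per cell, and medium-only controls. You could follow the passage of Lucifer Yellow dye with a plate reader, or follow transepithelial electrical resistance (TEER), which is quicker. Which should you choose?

Solution: The medium-only wells, like the parental flies, bear no load, so any general consequence of adding yeast will be assigned to this strain. Resistance is vulnerable, as the flies' day-night balance is. Live yeast of different species raise it for around six hours, possibly by building up on the surface. An inactive strain could thus look beneficial.

For flies, the remedy is an unrelated protein. Here a comparison yeast helps flag the problem but cannot correct it, because similar rises can cover both sound and opening junctions.

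Choose the dye, and leave TEER for yeast-free inserts. Add Lucifer Yellow apically at 1 mg/mL with the yeast. Measure basal fluorescence, F, at the start and hourly for seven hours or longer. Calculate 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Values reliably under 100 support tightening, and those reliably over it indicate leakage.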